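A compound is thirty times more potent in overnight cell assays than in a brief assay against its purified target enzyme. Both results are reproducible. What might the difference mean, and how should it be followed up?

My first suspicion would be slow or covalent binding, which a brief assay underestimates. Unrepresentative assay conditions, accumulation, metabolism or another target could also explain the gap. I would test them in this order:

1. Preincubate enzyme and compound for 0, 30, 120 and 240 minutes, with matched vehicle controls. A falling IC50 indicates time dependence. Follow with jump dilution to assess reversibility and intact protein mass spectrometry to look for an adduct.
2. Check the assay conditions. High substrate weakens competitive inhibitors, and an IC50 near the enzyme concentration may simply reflect titration. Vary both, and try full-length enzyme with its physiological partners.
3. Measure compound and metabolites in cells by LC-MS. Lipophilic bases often accumulate, although only free compound that reaches the target counts. Test any major metabolite on the enzyme.
4. Establish whether the cell effect depends on the target, ideally using a resistant mutant, or otherwise a knockout and an inactive analogue. Activity that persists without the target points elsewhere.

Alongside the first experiment, measure a direct cellular marker of target activity at one hour and overnight, and blot for the target in case it is being degraded. If modest inhibition produces the full response, the pathway may simply be very sensitive to that enzyme, and both potencies can be right.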